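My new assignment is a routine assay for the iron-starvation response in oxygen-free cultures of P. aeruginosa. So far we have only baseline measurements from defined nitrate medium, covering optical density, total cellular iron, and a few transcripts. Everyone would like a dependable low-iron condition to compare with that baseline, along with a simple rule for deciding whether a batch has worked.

I should add 10 µM calprotectin to iron-replete medium and pass batches that keep growing while inducing PrrF, feoB, and phuR. This protein sequesters Fe(II) and can raise PrrF and pvdS by well over tenfold. Iron omission would look convincing, with little growth and low cellular iron, but on nitrate it barely moves either transcript. Those two signs therefore cannot be my acceptance rule.

My base medium needs 5 µM Fe(II), 10 mM nitrate, 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of nickel and copper. I mustn't forget 1 mM calcium, which tightens the protein's grip on metals. Controls receive matching buffer. Replete precultures go in at OD600 0.05, followed by roughly 8 hours at 37°C in sealed, deoxygenated, acid-washed glass.

Experience elsewhere is mixed, so I'll verify induction and rising viable counts across 0, 10, and 20 µM before fixing the lowest effective dose. I'll also include znuA and mntH2, because some changes may reflect other metals being withheld.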